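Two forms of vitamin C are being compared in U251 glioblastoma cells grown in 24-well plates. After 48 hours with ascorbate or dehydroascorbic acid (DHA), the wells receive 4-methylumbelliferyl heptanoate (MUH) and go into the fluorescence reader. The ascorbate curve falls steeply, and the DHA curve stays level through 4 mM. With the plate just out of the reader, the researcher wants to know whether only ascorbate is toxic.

MUH fluorescence is proportional to cell number multiplied by esterase activity per cell. A level curve thus fixes only the product. Greater activity per cell could conceal fewer cells, although that explanation is untested. With DHA, the hidden deficit can approach half.

It follows that the flat result needs a readout independent of esterases. Fix those same wells now, stain their protein with sulforhodamine B (SRB), and count parallel wells. For each assay, calculate 100 × (treated − blank) / (untreated − blank). If SRB and counts fall, trust them and report DHA as active, though weaker than ascorbate.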